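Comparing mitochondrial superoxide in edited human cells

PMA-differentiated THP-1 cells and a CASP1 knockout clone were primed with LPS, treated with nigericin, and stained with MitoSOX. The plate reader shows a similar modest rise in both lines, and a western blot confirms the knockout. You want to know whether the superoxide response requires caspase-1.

Parental cells rupture and stop contributing signal while knockouts persist, so equal wells can conceal higher parental ROS. Repeat both lines, stimulated and unstimulated, with and without 5 mM glycine, present from one hour before nigericin through staining, washing and reading. Glycine prevents rupture while leaving gasdermin D pores active. Before staining, confirm that it lowers parental lactate dehydrogenase release to about the knockout level, since protection needs validating in these cells. Compare blank-subtracted fold changes over matching unstimulated wells. Higher parental signal emerging with glycine supports a caspase-1 contribution that lysis had hidden.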